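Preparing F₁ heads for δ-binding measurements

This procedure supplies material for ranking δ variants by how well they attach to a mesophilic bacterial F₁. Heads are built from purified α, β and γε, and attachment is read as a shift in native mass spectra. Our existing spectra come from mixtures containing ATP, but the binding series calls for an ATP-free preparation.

Most people would substitute AMP-PNP, but it can yield only α₂β₂γε. Because δ appears to need complete rings, every variant could then look defective.

1. Try ADP or ATPγS first, at 2 mM with 2 mM MgCl₂, since they are likelier to support the third αβ pair.
2. Before adding δ, confirm the mass M(γε) + 3[M(α) + M(β)] for each nucleotide beside an identically measured ATP control. Dimers do not establish ring completion.
3. Repeat this check for each enzyme or mutant, because evidence is limited and laboratories disagree.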